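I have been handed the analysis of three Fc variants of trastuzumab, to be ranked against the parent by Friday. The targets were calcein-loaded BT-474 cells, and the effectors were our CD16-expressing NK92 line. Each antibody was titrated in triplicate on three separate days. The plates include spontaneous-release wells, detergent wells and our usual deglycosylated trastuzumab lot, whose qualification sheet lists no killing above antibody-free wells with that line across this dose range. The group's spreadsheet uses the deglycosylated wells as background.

Before I use the spreadsheet, I should think about whether those wells are a fair zero. They can mislead when the effectors are primary CD56+ cells. Those cells are far more sensitive than NK92 cells, so a deglycosylated antibody that looks dead in binding and cell-line tests can still reach something like 40% of the parent's lysis at high doses. In that setting I would titrate it as a weakened antibody and take my baseline from wells without antibody.

These plates used NK92 cells, though, and the lot was qualified with the same line over the same doses. Nobody is carrying a negative result over to a more sensitive effector. The control is a fair background, and I can use the spreadsheet as it stands.

1. I will check that replicates agree and that spontaneous and maximum release are well separated on every plate.
2. I will convert each reading to specific lysis, which is 100 × (sample − spontaneous release)/(maximum − spontaneous release).
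3. I will subtract each plate's mean deglycosylated-control lysis from its parent and variant values.
4. I will fit a four-parameter logistic curve for each antibody on each day, confirming that the parent shows both plateaus.
5. For each variant, I will calculate the log EC50 difference and the maximum lysis ratio against the parent from the same day. Pairing this way limits the effect of daily changes in the effectors.
6. If a variant never levels off, I will give its top-dose lysis and its concentration shift at equal lysis, since its fitted EC50 would be only approximate.
7. I will average the paired comparisons over the three days, show their spread and rank the variants, leaving ties where the differences are within that spread.

Friday's report will give the ranking as potency in the CD16-NK92 assay.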